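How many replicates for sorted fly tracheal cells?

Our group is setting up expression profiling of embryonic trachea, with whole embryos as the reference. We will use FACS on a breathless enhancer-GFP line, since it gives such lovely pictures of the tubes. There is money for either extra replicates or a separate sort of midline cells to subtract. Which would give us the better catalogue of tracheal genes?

Best answer: Spend it on the label first. A direct breathless (btl) reporter is active in amnioserosa, lateral ectoderm and endoderm as well as the two tissues you know about. Your eye skips those cells, but FACS keeps them. Replicates will measure that mixture more precisely, and midline subtraction addresses just one component. Expect trachealess to come up roughly twofold, whereas an exclusive marker of a pure population making up 5–10% of the embryo would rise ten- to twentyfold.

Try a different enhancer, or gate on two colours that coincide only in trachea. Either needs checking. Survey entire embryos at high gain across your collection window, then do a small sort at several stringencies. By qPCR against whole embryos, test markers of trachea, every other fluorescent tissue and one dark tissue. Stricter gates may reduce the dark tissue's marker. If another tissue enriches as well as trachea does, switch labels.

The evidence here rests on one reporter and does not separate label breadth from gating or measurement effects, so let your own pilot decide.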